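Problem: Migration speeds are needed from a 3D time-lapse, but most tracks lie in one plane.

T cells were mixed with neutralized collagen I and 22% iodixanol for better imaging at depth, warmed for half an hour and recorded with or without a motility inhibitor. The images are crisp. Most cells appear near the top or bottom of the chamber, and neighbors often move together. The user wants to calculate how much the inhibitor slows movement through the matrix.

Likely cause: There may be no matrix to move through. Iodixanol inhibits collagen fibril assembly and can prevent setting at just 3%. Cells in the resulting liquid float, sink or drift, so their tracks cannot measure migration through collagen. Drift correction will not rescue them.

Check: Tilt a chamber. If the contents flow, repeat the experiment. The collagen stock is probably sound, since gelling ability returns when iodixanol is removed.

Remedy: Cast cells and collagen without iodixanol and incubate at 37°C for 30–60 minutes, until firm. Only then add isotonic medium with about 22% w/v iodixanol. Change it two or three times, allowing an estimated hour for a 1 mm gel to equilibrate, and leave it on during recording. Treat the inhibitor and control groups identically.

Before reporting speeds: Soaking has not been validated for existing fibrils. Tilt cell-free untreated, soaked and premixed samples. Failure of the premix alone points to iodixanol. Confirm that soaked gels last the entire recording and that cells remain viable, then compare the new tracks.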